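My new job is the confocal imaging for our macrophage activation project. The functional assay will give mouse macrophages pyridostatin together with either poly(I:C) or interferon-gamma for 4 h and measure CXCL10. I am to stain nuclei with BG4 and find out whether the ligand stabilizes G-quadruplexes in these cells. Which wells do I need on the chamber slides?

I could simply mirror the CXCL10 wells, but then I couldn't interpret a flat stain. There is an immortalized mouse macrophage line in which LPS, added with or before pyridostatin, erases the BG4 increase, while simultaneous treatment still suppresses cytokines. I don't know whether poly(I:C) or interferon-gamma does the same, so I should check each.

The wells I need most are pyridostatin alone and matched vehicle, with no stimulus. I'll start from 25 µM for 4 h, check viability with each stimulus present, and use one tolerated dose for both imaging and CXCL10. Adding each stimulus with and without ligand makes six conditions, which I'll run in three independent experiments.

If ligand alone does nothing, I'll troubleshoot the compound, dose and stain. If the increase survives a stimulus, I can report that comparison directly. If it disappears, I'll show that too, and won't claim that quadruplexes explain any CXCL10 change.

I'm booking six wells per run, with the unstimulated pair as my test of ligand activity.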